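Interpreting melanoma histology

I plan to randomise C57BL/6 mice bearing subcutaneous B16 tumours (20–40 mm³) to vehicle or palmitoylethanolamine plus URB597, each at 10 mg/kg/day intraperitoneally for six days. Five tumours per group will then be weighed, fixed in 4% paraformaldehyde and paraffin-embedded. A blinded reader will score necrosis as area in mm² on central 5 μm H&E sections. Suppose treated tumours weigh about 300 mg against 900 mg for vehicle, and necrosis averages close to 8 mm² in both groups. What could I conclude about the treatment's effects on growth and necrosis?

Let's start with what each 8 mm² sits inside. Treating the tumours as spheres at about 1 mg per mm³, we get central sections of roughly 54 mm² for treated tumours and 113 mm² for vehicle. Necrosis therefore occupies about 15% of one and 7% of the other. Paraffin processing shrinks both, but similar shrinkage leaves that twofold contrast intact. Tumour size does not cancel when we compare absolute areas.

Could size itself explain the necrosis? Growing B16 tumours tend to outstrip their blood supply, so we would expect an untreated 300 mg tumour to have less necrosis than a 900 mg one. Even at a constant necrotic fraction, we would predict only about 4 mm². Size therefore works towards hiding an increase with treatment. To explain the higher fraction by size alone, smaller tumours would have to be naturally more necrotic, which is unlikely.

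We should also ask whether a central section represents both groups equally. It overweights a necrotic core, so our percentages are not volume fractions. However, similar central sampling should preserve the direction of the difference, and the large weight gap cannot be explained by necrotic content, since the absolute amounts look similar.

We can conclude that the combination slowed growth, giving about two-thirds lower final weight, although the tumours still grew from their starting size. We cannot conclude that necrosis was unaffected: the data suggest roughly twice the necrotic fraction. We should report necrotic area divided by total section area for each tumour, and ideally add vehicle tumours harvested at about 300 mg. Even a confirmed increase would not show that necrosis caused the slower growth, or which drug was responsible.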